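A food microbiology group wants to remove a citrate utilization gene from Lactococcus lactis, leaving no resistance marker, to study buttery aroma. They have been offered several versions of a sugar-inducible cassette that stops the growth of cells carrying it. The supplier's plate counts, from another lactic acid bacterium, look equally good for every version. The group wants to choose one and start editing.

**What would most people try first, and why is it unreliable?** They would take any version and expect slightly weaker selection. Yet matching performance in one host can hide a thousandfold difference in another. A single repressor residue is enough: xylose-inducible fst-sm selects in Streptococcus gordonii with XylR(A7T), but barely at all with XylR(A7S). This limited streptococcal evidence cannot identify the best version for Lactococcus.

**How should the group choose?** They should sequence each repressor, promoter, ribosome binding site, and toxin gene, and check their strain for a matching antitoxin. They should then insert the versions in parallel at the citrate gene and plate dilutions of several clones with and without inducer. R is CFU/mL without inducer divided by CFU/mL with it. A good version gives at least 1,000 and grows normally when uninduced.

**What if R is near one?** Selection has failed. If one cell in a thousand undergoes replacement, a 95% chance of finding it requires about 3,000 colonies. They should change the variant and test a second locus to distinguish host effects from site effects.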